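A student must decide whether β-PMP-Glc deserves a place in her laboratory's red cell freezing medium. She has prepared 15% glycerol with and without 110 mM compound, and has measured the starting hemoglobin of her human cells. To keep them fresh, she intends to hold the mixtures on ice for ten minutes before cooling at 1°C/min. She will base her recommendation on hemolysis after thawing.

**1. What would a quick verdict from this run get wrong?**

It would probably condemn an additive that works when handled differently. Held on ice or frozen at once, treated cells tend to finish 10–20 percentage points behind glycerol alone. Given 5–10 minutes at room temperature, they tend to lead by a similar margin.

**2. How should she make the comparison?**

She should make 10 minutes at room temperature her main condition and stagger the tubes to equalize exposure. That window has little independent support, so she should check 0, 5, 10 and 30 minutes at both temperatures against identically handled glycerol controls. Following a 37°C thaw, percent integrity is 100 × [1 − (1 − H) × S/T], where H is fractional hematocrit, S is supernatant hemoglobin and T is total hemoglobin. Unfrozen cells cannot reveal the best timing, because they can look healthy after exposures that impair freezing survival.

**3. Would half the dose secure half the benefit?**

No. At 55 mM, recovery can drop below the control. Neither a partial dose nor an incomplete incubation guarantees partial protection, so each needs its own freezing test.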